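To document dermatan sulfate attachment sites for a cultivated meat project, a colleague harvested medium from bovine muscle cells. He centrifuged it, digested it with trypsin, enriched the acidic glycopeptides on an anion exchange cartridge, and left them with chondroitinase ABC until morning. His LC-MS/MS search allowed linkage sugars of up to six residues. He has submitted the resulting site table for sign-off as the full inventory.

I would hold the table, because sites carrying eight or more sugars had no chance of appearing in it. Centrifugation leaves dissolved nucleic acids in the medium, and the cartridge enriches them. They can slow chondroitinase so much that eight-sugar remnants outnumber six-sugar ones the next morning. The software gives no sign of what it has missed.

He should repeat the preparation with benzonase ahead of the lyase. The desalted eluate needs two hours at 37 °C in 50 mM Tris-HCl at pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2, followed by heat inactivation and ultrafiltration to clear the fragments.

Meanwhile, he can rescue the present data by keeping his modifications and adding 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da on serine. These cover octasaccharides with zero to three sulfates. Three further steps of 379.1115 Da will cover longer forms.

This behavior has not been widely characterized, and medium low in nucleic acid may digest well. Splitting the new preparation and withholding benzonase from one half will show how much it matters for his cells.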